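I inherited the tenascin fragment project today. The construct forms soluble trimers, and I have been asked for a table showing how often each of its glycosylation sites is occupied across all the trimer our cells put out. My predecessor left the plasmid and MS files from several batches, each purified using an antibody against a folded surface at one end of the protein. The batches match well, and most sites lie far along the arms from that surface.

Most people would tabulate those files and trust the distant sites. But that antibody picks a subpopulation, which could read 20 or so percentage points too high, or more, anywhere on the molecule. Matching batches would share the error. I need a tagged construct, tag capture, and then size exclusion to separate trimers from smaller species. My table will use that material, with glycosylated signal divided by glycosylated plus unglycosylated signal at each site. Evidence for the effect is limited, so I'll also antibody-purify half of two independent harvests and compare site by site.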